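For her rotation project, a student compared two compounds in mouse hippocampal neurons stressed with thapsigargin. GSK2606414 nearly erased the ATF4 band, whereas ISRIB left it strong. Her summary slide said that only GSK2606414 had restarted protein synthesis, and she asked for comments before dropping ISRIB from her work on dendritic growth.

The slide makes a claim about synthesis that her blot cannot support. In rat cortical neurons under 100 nM thapsigargin, 500 nM ISRIB can recover about as much translation as a PERK inhibitor while hardly lowering ATF4. The expectation of a vanishing band comes from cells such as HEK293, and it also fits the non-neuronal cells in a culture. Findings differ among labs, and mouse hippocampal neurons need their own test.

She should repeat vehicle, stress alone, and stress with each drug across several thapsigargin doses. Five hours in, she should pulse with 50 µM homopropargylglycine for half an hour without methionine, attach a fluorophore by click chemistry, and measure individual neurons against a cycloheximide control. Sister coverslips stained for ATF4 and MAP2 will separate neurons from glia, and a HEK293 plate will check her stock.

For both outputs, she should divide the change the drug undoes by the change stress caused. If synthesis rebounds partway while ATF4 holds, ISRIB is working and belongs in the project as a distinct treatment.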